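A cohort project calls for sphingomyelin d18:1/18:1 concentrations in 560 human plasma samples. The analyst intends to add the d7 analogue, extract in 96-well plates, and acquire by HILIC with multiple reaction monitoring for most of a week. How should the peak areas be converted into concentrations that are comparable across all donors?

Give every plate at least one calibration curve, evenly spaced among the samples, and six quality controls spread throughout. Slopes can drift over long batches, most often for sphingolipids, even with a matching deuterated standard. A single or pooled curve passes that trend into the results.

Plot slopes and control area ratios against injection order. If both stay within replicate scatter, one curve will do. If they move together, quantify each sample from the curve injected nearest to it, which can roughly halve this lipid's coefficient of variation.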